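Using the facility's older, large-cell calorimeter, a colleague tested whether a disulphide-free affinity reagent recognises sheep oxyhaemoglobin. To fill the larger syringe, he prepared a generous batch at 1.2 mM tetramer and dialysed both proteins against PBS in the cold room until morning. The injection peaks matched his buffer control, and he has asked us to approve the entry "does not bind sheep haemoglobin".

Overnight dialysis in plain buffer is standard, but with millimolar oxyhaemoglobin it can abolish binding, probably through oxidation, whatever the cell size. Withhold the entry. He should dialyse fresh proteins at 4 °C in PBS containing fresh 1 mM β-mercaptoethanol, repeat the titration, and subtract a haemoglobin-into-dialysate blank. Treating the old samples may not restore them. Support for this remedy comes from a single system, so he should check both haemoglobin batches with a known binder. If only the new batch responds, the original preparation was responsible.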